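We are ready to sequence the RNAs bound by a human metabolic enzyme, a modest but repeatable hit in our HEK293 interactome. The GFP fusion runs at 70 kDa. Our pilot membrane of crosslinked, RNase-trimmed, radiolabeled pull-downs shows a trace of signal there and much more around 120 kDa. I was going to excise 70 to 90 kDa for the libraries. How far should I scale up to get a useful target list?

Decide where to cut before scaling up. Your window could discard most of the enzyme's labeled RNA if a scarce, slow form does the binding.

1. Blot the pilot membrane for GFP, exposing generously, and check each radioactive position for a tagged species. Require label to depend on UV, and both signals to vanish in untagged cells.

2. Calculate background-corrected radioactivity per unit of unsaturated GFP signal, band by band.

3. If the 120 kDa GFP band exists only after irradiation, vary the RNase dose and consider a crosslinked partner. Its presence without irradiation still wouldn't establish a cellular form. Before assigning targets to a subpopulation, exclude proteolysis in the extract through lysate incubation, inhibitors or opposite-end tagging, above all for anything below 70 kDa.

4. Repurify under denaturing conditions and use mass spectrometry, since this behavior is sparsely documented and you could otherwise sequence a partner's targets.

If the upper species passes, make separate libraries from both regions and scale each from its pilot library yield. Retain the lower one because faint radioactivity may reflect inefficient labeling.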